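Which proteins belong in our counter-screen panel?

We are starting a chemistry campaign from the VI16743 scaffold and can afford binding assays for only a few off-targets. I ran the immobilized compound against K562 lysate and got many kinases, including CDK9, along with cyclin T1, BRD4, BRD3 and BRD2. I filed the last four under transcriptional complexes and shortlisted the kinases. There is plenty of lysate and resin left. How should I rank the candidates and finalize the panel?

Put BRD2, BRD3 and BRD4 back on the shortlist first. Kinase inhibitors can occupy bromodomain acetyl-lysine pockets, even without a recognizable acetyl-lysine mimic. A kinase-only panel could let that activity persist through your whole campaign. CDK9 settles little, since broad-spectrum beads catch it anyway.

1. Check the compound's history. VI16743 is known to enrich all three proteins, although that evidence is enrichment alone.

2. Examine the family pattern. BRD2 and BRD3 lack the C-terminal motif that links BRD4 to CDK9-cyclin T, so their enrichment favors bromodomain binding. If they were present in the lysate but unenriched, BRD4 could reasonably be a passenger.

3. Measure background on ligand-free beads. Do not subtract the binders of a kinase-inactive analogue, which may still bind bromodomains.

4. Record each enriched family member as "putative direct binder, probably through its bromodomains; indirect capture not excluded."

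5. Run separate dose series of free VI16743, a BET bromodomain inhibitor such as JQ1, and MgATP or a selective CDK9 inhibitor. Free compound shows only specificity, because partners leave with their targets. Displacement by JQ1, with retention while CDK9 leaves, supports direct binding. Tracking CDK9 under kinase-selective competition supports indirect capture.

6. Repeat the pulldown on the vehicle control's flow-through to correct for depletion. Using the free-compound curve for each protein, calculate apparent Kd = EC50 × (second pulldown intensity / first pulldown intensity).

7. Confirm the site with BRD4 Y97A for the first bromodomain and Y390A for the second. On beads that bind both domains, a competitor selective for one can look tens of times weaker than it is.

Then rank the supported direct binders, kinases and bromodomain proteins together, by apparent Kd. If you must order assays before the competition is done, reserve a slot for a BET bromodomain assay.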